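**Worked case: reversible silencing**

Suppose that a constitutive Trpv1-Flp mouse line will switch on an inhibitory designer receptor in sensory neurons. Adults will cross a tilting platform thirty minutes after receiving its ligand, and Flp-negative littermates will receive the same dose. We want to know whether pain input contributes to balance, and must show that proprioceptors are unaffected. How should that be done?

Sedation by the ligand is the obvious worry, but the dosed littermates control for it.

Less obvious is that one gene's history determines which cells are silenced. Such a record can include unrelated populations. A Rorc lineage reporter used to count innate lymphoid cells also marks T cells, which can dominate the count. Here, any marked proprioceptors could be inhibited, and their part in balance mistaken for that of pain fibres.

With Trpv1-Cre, embryonic expression marks proprioceptors that innervate back muscles and contact the median motor column. They differ molecularly from limb proprioceptors, so clean leg and lumbar samples cannot exclude them. Suspect the same of the Flp line, and map it.

Because silenced cells survive, score labelling instead of loss. Cross to a Flp reporter and measure the labelled fraction of parvalbumin and Runx3 neurons at T6-T9 and L3-L4. Look for labelled spindle endings in erector spinae and labelled VGLUT1 boutons in the median column. If they are present, do not assign a balance defect to pain input alone.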